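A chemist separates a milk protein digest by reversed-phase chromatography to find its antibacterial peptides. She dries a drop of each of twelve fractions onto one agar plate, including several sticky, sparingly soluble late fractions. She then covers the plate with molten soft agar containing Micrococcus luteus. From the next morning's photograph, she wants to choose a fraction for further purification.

Consider how a clear area comes about.

First, growth fails wherever enough active peptide ends up. Equating that location with the loading position requires that the peptide has only diffused outward.

Second, a peptide that barely penetrates agar can remain as a surface deposit.

Third, pouring sends liquid across that deposit. Its final distribution can therefore include a remainder at the origin, a trail, and separate deposits farther away. Poor diffusion can thus accompany distant inhibition.

It follows that ragged clearing may be true activity, and that clearing over fraction eight could come from fraction eleven. The photograph cannot settle this, but a plate with only one possible source can.

She should therefore retest each candidate on its own marked plate, or all twelve if the origin is uncertain, alongside a solvent-only plate. She should accept recurring inhibition of any outline. Since the third premise is inferred from patterns, she should test it by reversing the pour on duplicates. To rank activity, she should eliminate flow by placing 5 µl drops of serial dilutions on a hardened overlay.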